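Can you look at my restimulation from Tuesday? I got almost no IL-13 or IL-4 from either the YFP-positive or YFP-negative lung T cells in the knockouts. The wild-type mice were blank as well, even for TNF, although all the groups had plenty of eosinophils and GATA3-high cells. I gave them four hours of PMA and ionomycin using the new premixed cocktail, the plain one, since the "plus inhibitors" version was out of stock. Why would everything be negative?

Almost certainly, there was no secretion inhibitor. The plain cocktail contains only PMA and ionomycin, while the "plus inhibitors" version also supplies brefeldin A and monensin. Unless you added one separately, the cells made their cytokines and released them into the medium. Blank TNF in the wild types points to the assay, and the eosinophils and GATA3-high cells show that the mice responded. Tuesday's staining therefore says nothing about your knockout's cytokine production.

Next time, use the same cocktail at its recommended dilution and add brefeldin A at 5 to 10 µg/ml for the four hours at 37 degrees. Adding 2 µM monensin as well will approximate your usual mix. Then stain for viability and surface markers, fix, and keep permeabilization buffer in the cytokine stain and washes.

Before using more experimental mice, test spare splenocytes with cocktail alone, cocktail plus brefeldin, and brefeldin alone. Strong TNF in the CD44-high T cells only with the combination confirms the diagnosis. If that is blank too, check surface CD69 in the cocktail-only well. No induction suggests a bad or wrongly diluted cocktail, so substitute 50 ng/ml PMA and 500 ng/ml to 1 µg/ml ionomycin. Good induction points towards permeabilization or the antibodies. Include some YFP-positive cells in this test, because transcription factor buffers can wipe out YFP, and a brief prefix in 2% paraformaldehyde helps preserve it.

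If you happened to keep Tuesday's supernatants, run an IL-13 and IL-4 ELISA or bead assay, although that won't separate YFP-positive from YFP-negative cells unless you sorted them first. The fixed cells can't be rescued for cytokines, but your eosinophil and GATA3 data are still usable.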